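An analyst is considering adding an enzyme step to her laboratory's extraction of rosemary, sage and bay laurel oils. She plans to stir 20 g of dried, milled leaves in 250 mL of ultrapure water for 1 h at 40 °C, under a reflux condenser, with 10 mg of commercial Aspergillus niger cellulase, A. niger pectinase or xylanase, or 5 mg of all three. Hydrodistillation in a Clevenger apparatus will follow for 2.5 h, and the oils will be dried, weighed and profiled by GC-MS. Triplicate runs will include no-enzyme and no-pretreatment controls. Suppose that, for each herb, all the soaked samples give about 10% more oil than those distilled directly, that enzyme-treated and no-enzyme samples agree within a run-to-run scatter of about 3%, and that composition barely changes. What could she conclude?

The most informative comparison you have is between the enzyme runs and the no-enzyme soak, because they share the water, warmth and stirring. Their agreement, with both about 10% above direct distillation, points to the soak as the source of the gain. That makes physical sense, since rehydrating and stirring dried leaves can help release oil. Milling has also already broken many of the surface glands of rosemary and sage and the oil cells of bay, leaving wall digestion relatively little to add before 2.5 hours of boiling.

You might wonder whether the enzymes simply failed to work in unbuffered ultrapure water. However, 20 g of leaves will release enough acids and salts to set the pH, probably at roughly 5 to 6. Fungal cellulases, pectinases and xylanases generally work in mildly acidic conditions, and 40 °C is a suitable temperature. They may be below their optimum, and leaf phenolics may inhibit them somewhat, but complete inactivity of all three across three herbs is unlikely. The modest dose and one-hour exposure do limit the conclusion to this treatment. Measuring slurry pH and sugar release against the no-enzyme soak would be useful if she wanted to claim that digestion occurred without improving yield.

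A small enzyme benefit could also be hidden by the 3% scatter. With triplicates, a gain of a few percent could escape detection, but another gain as large as that from soaking should be visible, especially across three herbs.

She can conclude that a one-hour stirred soak at 40 °C improves oil recovery by about 10% with little change in composition, and that these enzymes add no detectable benefit at the doses tested. I would leave out the enzymes and adopt the plain soak if the extra oil justifies the extra hour.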